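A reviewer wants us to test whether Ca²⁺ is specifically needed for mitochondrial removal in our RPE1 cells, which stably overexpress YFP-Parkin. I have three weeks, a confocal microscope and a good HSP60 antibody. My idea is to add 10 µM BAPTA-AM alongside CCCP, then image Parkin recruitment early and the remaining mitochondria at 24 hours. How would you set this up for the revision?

Halve the BAPTA-AM. Your planned 10 µM strongly blocks clearance in this line, but it also markedly depresses autophagy as a whole. That loss probably contributes to the block, so the experiment could not support the word "specifically".

Give 5 µM with CCCP for 3 hours, change to fresh medium for 21 hours, and score HSP60. Expect a milder block with no measurable loss of flux. Mitochondria will fragment and recruit Parkin normally but gather less around the nucleus. Should you need a different concentration, first confirm that bafilomycin A1 raises lipidated LC3 clearly in vehicle and equally with the chelator.

It remains open whether the 5 µM effect comes from binding Ca²⁺ or from an unrelated action of the compound. Start siRNA work now against the mitochondrial Ca²⁺ uniporter or all three IP3 receptors at once. Either reduces clearance, while silencing one receptor does not. Use your confocal, since immunoblots can miss this defect, and measure flux in the knockdowns too. Send the reviewer the 5 µM and knockdown experiments together.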